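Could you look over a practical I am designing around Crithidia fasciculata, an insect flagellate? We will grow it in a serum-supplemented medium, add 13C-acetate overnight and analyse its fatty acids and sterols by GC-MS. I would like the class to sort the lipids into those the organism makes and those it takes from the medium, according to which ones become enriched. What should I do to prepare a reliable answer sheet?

Check the fatty acids with radiolabelled acetate before calling any of them imported. In serum-grown procyclic Trypanosoma brucei, carbon-13 GC-MS finds acetate label only in sterols, even though 14C-acetate enters the two classes about equally. Neither pattern can be assumed for Crithidia, but any cell that may both make and scavenge lipids deserves the check.

1. Set up matched carbon-13, carbon-14 and unlabelled cultures. As a starting point, borrow the trypanosome conditions of 10^8 cells in 5 ml for 16 hours, with 4 mM acetate and, in the radioactive flask, 10 µCi of [1-14C]acetate. That recipe holds glucose, threonine, leucine and proline at 4 mM each. Include a reference culture in every run.

2. Extract the radioactive lipids, halve the extract and dry both halves.

3. Treat one half with methanol and sulfuric acid (40:1) for an hour at 80°C. After cooling, add water and take the methyl esters into hexane. Redissolve the sterol half in chloroform and methanol (2:1).

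4. Load known fractions on separate thin-layer plates, develop them and measure each band's dpm.

5. Divide by the medium's dpm per nmol of total acetate, double the result, and divide by the fraction loaded. Express this per hour per 10^8 cells. It covers only label retained from acetate.

6. Use that incorporation and the fatty acid pool size to estimate the carbon-13 enrichment you could expect. Compare it with the scatter in your unlabelled cultures, and try a more sensitive isotopologue analysis if it is marginal.

7. Identify the sterols being made from their carbon-13 labelling. Labelled sterols confirm uptake, but they do not show that labelled fatty acids would be detectable.

On the answer sheet, let the radioactive band decide whether acetate enters fatty acids, and have students enter unenriched fatty acids as "below detection" instead of "imported".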